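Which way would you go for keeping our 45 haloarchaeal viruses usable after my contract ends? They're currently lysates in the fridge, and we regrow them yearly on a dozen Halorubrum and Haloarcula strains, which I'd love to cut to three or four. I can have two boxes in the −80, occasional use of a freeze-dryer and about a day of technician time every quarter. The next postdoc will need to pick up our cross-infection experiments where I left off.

I'd freeze all 45 viruses and all twelve hosts at −80 and stop the yearly regrowth. Keep each virus on its current host, because switching can alter host range through selection or DNA modification, breaking continuity with your cross-infection data. Once frozen, the extra strains need no upkeep.

1. Titre the lysates now and regrow only weak ones, aiming for at least 10^8 PFU/ml.
2. Add glycerol to 15 to 20% for viruses and about 20% for hosts. Make it up in your usual salts, since lowering the salinity can destroy both.
3. Fill two 100-place boxes with three vials per virus and four per host, 183 in total. Put an untouched master of each in one box, ideally in a separate freezer. Any additional strains from your matrix need places too.
4. Thaw a small test aliquot of each virus after a week, and again before you leave. Check that every host revives. For viruses losing more than tenfold, try 7% DMSO or freezing freshly infected cells.
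5. Keep the fridge lysates as working stocks, dark and tightly sealed against salt crystallisation. Avoid chloroform, since many haloviruses contain lipids.
6. Have the technician spot-titre about eleven fridge stocks each quarter, grouped by host, plus two frozen ones. That means growing only three or four strains at a time, with the day split between inoculating, plating and reading. Regrow from frozen stock only below about 10^6 PFU/ml.

I'd skip freeze-drying, as brines dry poorly and each virus would need validating. Depositing key pairs with DSMZ or a collaborator is better insurance. Consolidating hosts makes sense only for bulk production, after checking that host range is unchanged. Your viruses may be unaffected, but an unchanged viral genome and matching host restriction-modification genes can't guarantee that, so compare stocks from the old and new hosts at equal titre across the panel.

For the handover, label every virus vial with the strain that produced it. Run the matrix once with the archived batches and leave plate photographs, titres, passage histories and exact recipes, including agar and peptone brands. Then have the technician revive one pair using only your instructions, while you're still there to fill the gaps.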